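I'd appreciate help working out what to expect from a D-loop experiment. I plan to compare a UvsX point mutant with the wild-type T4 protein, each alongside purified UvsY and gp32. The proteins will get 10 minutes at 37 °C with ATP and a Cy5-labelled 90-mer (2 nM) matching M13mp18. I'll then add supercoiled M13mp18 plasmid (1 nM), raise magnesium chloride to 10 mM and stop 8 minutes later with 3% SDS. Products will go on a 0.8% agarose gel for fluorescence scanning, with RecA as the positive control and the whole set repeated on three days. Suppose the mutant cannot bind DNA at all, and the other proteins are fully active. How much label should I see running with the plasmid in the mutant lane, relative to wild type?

For the Cy5 label to run with the plasmid after SDS treatment, the 90-mer has to be base-paired to it. Wild-type UvsX achieves that by forming a filament on the oligo with ATP, finding the matching sequence and invading the duplex. Negative supercoiling then holds the D-loop in place once the proteins are stripped off. A mutant that cannot bind DNA cannot build the filament, so it fails at the first step.

The question is whether anything else in the tube could do the job. UvsY binds DNA and helps load UvsX onto gp32-coated strands, while gp32 removes secondary structure and stabilises the displaced strand. They can help complementary single strands anneal, but your target is a closed duplex, and neither substitutes for the recombinase in searching and invading it. Any oligo merely bridged to the plasmid by protein will be released by 3% SDS.

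Supercoiled DNA can also take up a matching strand unaided, but that is favoured by heat, high concentrations and long incubations. With 2 nM oligo, 1 nM plasmid and only 8 minutes at 37 °C, in magnesium that stabilises the duplex, it should contribute very little.

The wild-type and RecA lanes should show a distinct fluorescent band at the plasmid position, above plenty of free oligo. Because the oligo is in twofold excess, at most half the label can enter D-loops, and the real yield will probably be well below that. Express the plasmid band as a fraction of total lane fluorescence, then normalise to wild type from the same day.

In the mutant lane, expect essentially no label with the plasmid: background, or as a rough estimate a few percent of wild type at most, with virtually all the Cy5 running as free 90-mer.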